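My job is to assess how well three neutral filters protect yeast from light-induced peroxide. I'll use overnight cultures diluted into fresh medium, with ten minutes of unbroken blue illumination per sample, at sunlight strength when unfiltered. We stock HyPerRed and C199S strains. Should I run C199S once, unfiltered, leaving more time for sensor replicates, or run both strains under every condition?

Changing my treatment also changes what the reporter endures, so readings could shift independently of the process. I'm reminded of sugared soil, which can give off less native carbon dioxide while producing more ammonium, possibly because microbes switch fuels.

My unreliable proxy is red fluorescence, since blue light bleaches HyPerRed. Correcting filtered samples with an unfiltered reference would overcompensate, making good filters look useless.

Both strains everywhere, then. Unfiltered, I expect roughly two level minutes followed by a fall, even with peroxide climbing, and weaker light will bleach more slowly. Peroxide shows as the sensor outlasting the insensitive C199S. I'll normalise each cell to its pre-light reading, then divide sensor values by the C199S mean for that same filter and time point.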